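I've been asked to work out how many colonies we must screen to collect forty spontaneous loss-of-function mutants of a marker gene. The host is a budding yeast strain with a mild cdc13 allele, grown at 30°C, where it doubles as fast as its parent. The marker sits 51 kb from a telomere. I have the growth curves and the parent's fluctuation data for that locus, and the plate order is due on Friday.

Ordinarily I'd borrow the parent's rate, but healthy growth only describes typical cells. In a capping mutant, a minority can carry hypermutable single-stranded DNA stretching over 70 kb inward. At 51 kb I should budget for roughly four times the parental rate, so about a quarter as many colonies. Borrowing would be reasonable beyond about 90 kb. Since those figures rest on one allele and arm, I'll first check Ddc1 foci and measure our marker's rate in twelve cultures per strain, grown at 30°C and selected at 23°C. Then I'll order.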